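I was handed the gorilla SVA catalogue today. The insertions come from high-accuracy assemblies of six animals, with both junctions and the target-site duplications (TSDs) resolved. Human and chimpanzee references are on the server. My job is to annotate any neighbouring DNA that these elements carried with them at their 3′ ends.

What would the smallest real event look like? Just past a parent's tail lies its TSD, and human offspring can carry that alone, down to about 9 bp. My habitual 30 bp filter would erase those. I will keep every non-SVA remainder ahead of the insertion's own downstream TSD, ignoring poly(A) and lone substitutions in it.

I cannot map nine bases across a genome. Instead, I will pick likely gorilla parents by subfamily and shared variants, align whole insertions to them with flanks attached, and require the remainder to continue straight into the parent's TSD. Anything unmatched stays unresolved.

Longer remainders can be mapped unmasked, but insisting on one hit would lose those with siblings in the assembly. A hit with a trailing tail, or inside an SVA's TSD pair, is probably another copy. I want the locus with neither feature, and its presence in human would support that choice.

I have no measured error rate for short calls in gorilla. I will set a trustworthy match length using unrelated SVA flanks, then give totals both including and excluding short events.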